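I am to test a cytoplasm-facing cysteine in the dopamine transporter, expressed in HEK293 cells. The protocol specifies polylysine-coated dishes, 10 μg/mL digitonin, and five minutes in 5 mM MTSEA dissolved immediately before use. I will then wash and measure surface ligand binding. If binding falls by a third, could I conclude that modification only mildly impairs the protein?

The usual worry is that MTSEA hydrolyses in stock solutions, but mine will be freshly dissolved. What matters more is that it must get into an enclosure, and anything it fails to reach will appear tolerant. Antibiotics can seem useless against bacteria inside implanted catheter pieces, probably because tissue plugs the tubes and keeps the drug out.

My enclosure is the lightly permeabilized cell. A mild effect on every transporter would look just like complete inactivation of a third of them. Restricted entry does understate inhibition of the serotonin transporter in HeLa cells, even with millimolar MTSEA. For my cells, that is a suspicion to test.

I cannot interpret partial inhibition until detergent stops limiting it. I will vary digitonin from zero to beyond 25 μg/mL, without assuming that the HeLa dose transfers, and test 1 μM to 5 mM MTSEA at each. Matched reagent-free cells will provide the baseline and show whether membrane binding survives. If access is limiting, inhibition should deepen with detergent. I will consider a mild effect only if it plateaus with both detergent and reagent.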